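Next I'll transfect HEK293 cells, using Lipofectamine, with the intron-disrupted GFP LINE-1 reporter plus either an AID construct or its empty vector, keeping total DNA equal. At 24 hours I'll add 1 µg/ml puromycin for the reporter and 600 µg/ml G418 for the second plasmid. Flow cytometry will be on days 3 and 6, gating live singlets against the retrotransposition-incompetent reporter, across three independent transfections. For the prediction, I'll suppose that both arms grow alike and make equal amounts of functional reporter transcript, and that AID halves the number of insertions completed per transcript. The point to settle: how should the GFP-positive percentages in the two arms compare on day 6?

On day 6, the AID arm should have about half the GFP-positive percentage of the empty-vector arm, after subtracting the background from the retrotransposition-incompetent reporter. For illustration, 4% with empty vector would correspond to about 2% with AID.

A cell turns green only after the reporter transcript has been spliced, reverse transcribed and inserted into the genome. With equal functional transcript and half as many completed insertions per transcript, green cells arise at about half the rate. Equal growth then preserves that ratio as they divide. Cells with several insertions count only once, but this barely compresses the difference when only a few percent are positive.

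G418 kills slowly, so I considered whether surviving cells that carry the reporter but lack the AID plasmid could dilute the effect. They would have to make up a substantial share of the reporter-bearing cells. Plasmids mixed before lipofection mostly enter the same cells, and puromycin removes untransfected cells within a few days. Even if a tenth of the reporter activity escaped AID, the ratio would move only from 0.50 to 0.55.

Day 3 should show the same direction, with fewer positive cells and a noisier ratio. Day 6 will be the main comparison, expressed as the AID percentage divided by its matched empty-vector percentage for each of the three transfections, with values expected to cluster around 0.5.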